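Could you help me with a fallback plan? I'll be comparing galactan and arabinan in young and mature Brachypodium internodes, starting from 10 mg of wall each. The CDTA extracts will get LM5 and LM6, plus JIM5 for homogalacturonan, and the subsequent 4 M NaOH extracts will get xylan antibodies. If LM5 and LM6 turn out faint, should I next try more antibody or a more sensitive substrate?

Both options assume that you are testing the tube that contains the polymer. A solvent series divides material by ease of release, which needn't follow polymer class, and greater sensitivity can't recover something that went into another fraction.

In Brachypodium, galactan and arabinan signals peak in NaOH, the extract you have reserved for xylan. Boosting the CDTA spots would magnify the smaller pool, and you might mistake its behaviour for the developmental trend of the whole wall.

Try LM5 and LM6 on the NaOH extracts, preferably from the outset. Put JIM5 there too, with LM19 for unesterified homogalacturonan. I can't promise that your grass has much homogalacturonan in that fraction, but ester removal doesn't justify skipping the test: spikemosses release this and their other pectin epitopes mainly in 4 M NaOH, and JIM5 still binds. Read both extracts at both ages, using unsaturated spots from equal starting wall mass. If an alkali signal surprises you, pretreat arrays with rising doses of the matching enzyme, beside buffer controls. A genuine signal should fade.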